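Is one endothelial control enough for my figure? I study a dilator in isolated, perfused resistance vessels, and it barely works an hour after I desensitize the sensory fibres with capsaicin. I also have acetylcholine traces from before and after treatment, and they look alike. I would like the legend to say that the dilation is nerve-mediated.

Most people would show those acetylcholine traces, but they cannot exclude lost endothelial nitric oxide (NO). The neuropeptide CGRP, released by capsaicin, can nearly eliminate stimulated NO production within an hour while prostanoids keep relaxation normal.

That evidence is limited to rat mesentery, so check companion vessels an hour after capsaicin or vehicle. Apply 10 µM indomethacin for 15 minutes and maintain it, contract with 70 mM KCl replacing equimolar sodium, and give 100 nM acetylcholine for one minute. Weaker relaxation despite a preserved NO donor response means your effect could be endothelial. Meanwhile, write "capsaicin-sensitive".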